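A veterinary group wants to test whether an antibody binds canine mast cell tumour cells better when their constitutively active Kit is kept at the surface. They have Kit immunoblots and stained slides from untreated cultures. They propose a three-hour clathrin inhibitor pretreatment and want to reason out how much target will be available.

A mature Kit band records the balance between production and breakdown. At steady state, abundance equals production divided by the degradation rate constant. Inhibiting clathrin can raise that constant by diverting Kit into rafts, shrinking the target pool within three hours.

Preserving the target therefore means inhibiting raft uptake too. Give 1 µg/mL filipin alongside 50 µM Pitstop 2 throughout pretreatment. Confirm membrane localisation and an undiminished mature band after correcting for loading. Evidence elsewhere is mixed and may not transfer to dogs, so first compare vehicle, either drug and both.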